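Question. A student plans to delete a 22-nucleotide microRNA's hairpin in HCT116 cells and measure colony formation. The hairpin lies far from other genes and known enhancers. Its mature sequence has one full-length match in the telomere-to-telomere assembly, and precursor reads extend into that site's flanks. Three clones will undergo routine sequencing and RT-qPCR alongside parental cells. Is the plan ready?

Model answer. Damage to a neighbouring gene is a common concern, but this hairpin is well isolated. The plan does equate a very short product with a single gene, which can fail when the reference omits other places that make it. For example, miR-1275 and miR-4466 are annotated on chromosome 6 but also match transcribed ribosomal repeats, mostly absent from older assemblies. Evidence from different groups is mixed on whether repeats supply mature RNA, so loss of those two must be checked in the cells concerned.

That difficulty requires a second possible source. Here the assembly includes the repeats and still offers only one match, while the precursor reads show that this very site is transcribed. The microRNA should disappear with its hairpin. The student can proceed as written, confirming the clones in the usual way and plating the colony assay.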